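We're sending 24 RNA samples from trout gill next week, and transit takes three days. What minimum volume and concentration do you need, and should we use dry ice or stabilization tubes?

Use dry ice, and aim for at least 20 µL at 50 ng/µL (1 µg) per sample in nuclease-free water. For standard poly(A) RNA-seq, about 20 µL at 25 ng/µL is a comfortable working minimum that leaves enough for quality checks and a repeat library. If a few samples fall short, send us their values before shipping, since low-input preparation is usually possible but is best applied to all 24.

Before packing, check the following:

- Measure concentration by Qubit if possible, because NanoDrop can overestimate it.
- Treat with DNase and clean up, aiming for an A260/280 near 2.0 and an A260/230 above 1.8.
- Aim for a RIN of at least 7, ideally 8. Gill degrades quickly, and partly degraded samples are better suited to rRNA depletion with probes that work in fish.

For the journey, I would do this:

- Use clearly labeled 1.5 mL RNase-free tubes with secure caps, in a freezer box inside a sealed bag.
- Surround the box with 10 to 15 kg of dry ice in a thick polystyrene shipper, which should cover three days plus a delay.
- Leave the shipper able to vent, and mark it UN1845 with the dry ice weight.
- Send it on Monday, avoiding holidays, and email us the tracking number and a sample sheet with IDs, concentrations, volumes and extraction method.

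Drying tubes such as GenTegra RNA are the better choice if your courier refuses dry ice or customs could hold the parcel. Dry the RNA completely according to the manufacturer's instructions, ship at room temperature, and tell us the original volume and amount. Use the same method for every sample. RNAlater is intended for tissue, so use it only if you are sending unextracted gill, and arrange extraction with us first.

Keep an aliquot of each sample at -80 °C so that a lost parcel doesn't cost you the experiment.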